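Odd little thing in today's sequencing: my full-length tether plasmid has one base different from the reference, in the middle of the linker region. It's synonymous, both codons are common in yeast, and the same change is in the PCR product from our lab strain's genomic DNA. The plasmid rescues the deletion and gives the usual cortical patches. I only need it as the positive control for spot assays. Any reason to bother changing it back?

No, leave it as it is. The same base is in the PCR product from your strain's genomic DNA, so it is almost certainly a polymorphism between your lab strain and the reference, and your plasmid carries the wild-type sequence for your background. The protein is unchanged, codon usage is unremarkable, and rescue with normal cortical patches is exactly what a positive control needs to show.

Note the change on the plasmid map so that nobody rediscovers it, and use that sequence when designing primers or guides across the linker. If you make mutants, build them from this plasmid so that they all match the control, and go ahead with the spot assays.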